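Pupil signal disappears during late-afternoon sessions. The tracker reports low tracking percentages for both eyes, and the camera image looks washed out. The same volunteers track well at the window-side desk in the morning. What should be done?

Block the daylight or move the desk away from the window. Low afternoon sun is very likely flooding the camera with infrared and destroying the contrast it needs to find the pupil.

1. Confirm it at the problem time. With a volunteer seated, cover the window with thick cardboard and watch the eye image. Recovery within seconds points to sunlight.
2. Fit a blackout blind or foil-faced panel, since ordinary fabric can pass infrared. If you move the desk, keep sun off the face, the tracker and nearby walls.
3. Light the room with steady LED lamps, which emit almost no infrared. Let the exposure readjust, then recalibrate.
4. If the image stays washed out, switch off any halogen or incandescent lamps used later in the day, then reset camera exposure and gain. Failing that, try a windowless room, and contact the manufacturer if it persists there.

Before resuming, check for tracking above about 90% on a sunny afternoon, as a cloudy one can give false reassurance. Book mornings until then.

Flag the afternoon recordings already collected, because long gaps can't be recovered. If pupil size is an outcome, keep the window covered for every session and log the light level at eye position, since morning daylight changes pupil size too.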